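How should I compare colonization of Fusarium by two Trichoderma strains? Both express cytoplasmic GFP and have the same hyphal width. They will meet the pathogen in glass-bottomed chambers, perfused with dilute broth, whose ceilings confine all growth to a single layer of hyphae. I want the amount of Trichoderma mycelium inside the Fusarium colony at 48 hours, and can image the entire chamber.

Best answer: Estimating an amount from a picture can go wrong, because pictures omit depth. On ordinary plates, Trichoderma may slip beneath a colony or pile up on it, so similar coverage can conceal different colonization. That is why people harvest whole colonies for qPCR.

Both routes need room for one hypha to lie above another, and your ceiling removes it. With a single layer, nothing is buried, and any additional mycelium has to occupy additional visible area.

Go ahead with imaging. Outline the Fusarium colony, segment the fluorescent hyphae within it, and sum their area. Since the strains have equal hyphal widths, that area is a fair measure of their relative amounts. Compare the totals, treating each chamber as one replicate.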